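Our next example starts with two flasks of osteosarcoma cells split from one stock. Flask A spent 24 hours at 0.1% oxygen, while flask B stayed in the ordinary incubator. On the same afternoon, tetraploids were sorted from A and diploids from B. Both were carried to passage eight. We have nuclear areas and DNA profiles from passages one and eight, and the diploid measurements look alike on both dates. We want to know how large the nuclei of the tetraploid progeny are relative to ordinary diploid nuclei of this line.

Your instinct is to divide by the diploids, and here your instinct is right.

When would it let you down? Suppose both fractions had come out of flask A. A sorter reads the DNA a cell holds that day, and it cannot undo what the cell has been through. Diploids that survive severe hypoxia can give rise, passages later, to cells with nuclei about as large as those of the tetraploids. Divide one enlarged population by another and you get a misleading ratio near one.

So look at where our diploids came from. Flask B never entered the chamber. Its cells have been passaged as often as the tetraploids, and their measurements have held steady. They carry no exposure that could catch up with them.

Go ahead, then. Take the median tetraploid area at passage eight, divide it by the median diploid area at passage eight, and show the two histograms on shared bins. For a sense of scale, twice the nuclear volume at the same shape gives about 1.6 times the area.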